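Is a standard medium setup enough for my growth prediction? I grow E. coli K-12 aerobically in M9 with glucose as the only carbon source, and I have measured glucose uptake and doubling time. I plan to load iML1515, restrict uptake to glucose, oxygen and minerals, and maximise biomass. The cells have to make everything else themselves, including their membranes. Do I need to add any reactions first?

Run it as planned, with no added reactions. Lipid-free media cause trouble in the human model Recon3D 3.01, where closing sinks exposes generic Rtotal acyl groups that cannot be made until real acyl-CoAs are pooled into them. You are using iML1515, which builds its phospholipids from explicit fatty acyl chains that it synthesises from glucose.

Set the glucose exchange's lower bound to minus your measured uptake in mmol per gram dry weight per hour, keep trace minerals available, and maximise biomass. Compare the answer with ln(2) divided by your doubling time in hours.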